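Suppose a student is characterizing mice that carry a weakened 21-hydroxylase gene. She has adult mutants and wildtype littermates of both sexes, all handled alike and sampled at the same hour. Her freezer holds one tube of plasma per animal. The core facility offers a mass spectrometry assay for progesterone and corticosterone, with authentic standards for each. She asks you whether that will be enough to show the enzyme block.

The natural first move is to measure the enzyme's substrate and a downstream product with the existing assay. Is there any reason to hesitate?

There would be if she were working with urine. Mice hydroxylate progesterone extensively on the way to excretion, so a target suggested by human metabolism, such as pregnanediol, can leave you looking at the wrong peak. In urine you would seek a tetrahydroprogesterone with three added hydroxyls in both sexes, and you would rely on tetrahydrocorticosterone only for support in females, since it goes undetected in normal males.

But her tubes contain plasma. She is measuring the circulating hormones themselves, so she has no excreted metabolite to predict. Progesterone is also the correct precursor, because adult mouse adrenals lack CYP17A1.

Tell her to submit the samples. She should compare mutants with wildtypes of the same sex and have any sample above the calibration range diluted and rerun. Progesterone deserves the most weight, because she can expect it to rise by an order of magnitude or more, while residual enzyme activity may leave corticosterone only moderately reduced.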